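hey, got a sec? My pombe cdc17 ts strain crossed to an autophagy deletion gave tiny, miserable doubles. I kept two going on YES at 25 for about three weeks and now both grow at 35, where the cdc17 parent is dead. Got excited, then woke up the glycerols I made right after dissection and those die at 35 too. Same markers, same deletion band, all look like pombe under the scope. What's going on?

You've most likely selected suppressors. The doubles were so sick that any faster-growing variant would take over in three weeks, and one that restores ligase function could also allow growth at 35. Faulty ligase can also raise the mutation rate, so getting it twice isn't surprising. Your early glycerols show that the deletion alone doesn't rescue. The change could be in cdc17 itself, including reversion or extra copies, or in another gene.

1. Freeze both evolved lines now, then spot single-colony isolates beside the early stocks, the parent and wild type at 25, 30, 32 and 35.
2. Sequence cdc17 from both lines and an early stock. That's the quickest check for reversion or a second-site change.
3. If you have an antibody, blot Cdc17 in the same strains after about three hours at 35, with a loading control. If only the parent and early stocks lose it, restored ligase is the likely explanation. Unchanged levels don't exclude a suppressor.
4. Cross each line to wild type and dissect at 25. If ts spores reappear, the suppressor is separable from cdc17. If none appear in about 20 tetrads, it's intragenic or tightly linked.
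5. Cross to cdc17 ts too, and see whether rescue segregates 2:2 and whether it needs the deletion.

If rescue is unstable or segregates oddly, suspect an amplification. Whole-genome sequencing against the early stocks, including read depth, is the fallback either way.

For future experiments, use fresh spores or the early glycerols with minimal passaging. The original sickness may be your real result, so check that it tracks with the double mutant across several tetrads.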